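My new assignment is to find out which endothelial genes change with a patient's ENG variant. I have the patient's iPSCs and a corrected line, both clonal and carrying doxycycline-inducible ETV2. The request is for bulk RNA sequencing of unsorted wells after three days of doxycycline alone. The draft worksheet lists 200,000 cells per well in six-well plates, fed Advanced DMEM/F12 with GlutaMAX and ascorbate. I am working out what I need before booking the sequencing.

A hasty gene list could mistake differences in cell composition for effects of the variant, because this worksheet may leave most cells unconverted. Advanced DMEM/F12 contains insulin, which lowers purity during ETV2-only induction. I will instead seed about 2 million cells per well, confirm near confluence next day, rinse, and feed plain, insulin-free DMEM/F12 with 1 µg/mL doxycycline daily for 72 hours. I should budget for recovering fewer cells than I plate. Since clones vary, I will check sister wells from both lines, aiming for over 95% CD31+CD144+ cells before submitting RNA.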